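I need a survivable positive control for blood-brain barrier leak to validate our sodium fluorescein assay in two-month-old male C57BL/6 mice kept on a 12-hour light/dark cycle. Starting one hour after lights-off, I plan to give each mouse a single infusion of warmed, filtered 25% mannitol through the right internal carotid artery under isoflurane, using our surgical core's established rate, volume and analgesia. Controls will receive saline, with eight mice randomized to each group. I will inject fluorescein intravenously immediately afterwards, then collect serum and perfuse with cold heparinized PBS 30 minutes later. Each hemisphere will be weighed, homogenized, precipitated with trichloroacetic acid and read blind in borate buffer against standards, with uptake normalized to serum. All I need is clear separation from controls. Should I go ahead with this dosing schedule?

Mannitol at 25% is roughly 1,400 milliosmolar, and delivery through the internal carotid should get it to the right hemisphere with little dilution, shrinking the endothelium and loosening its junctions. The opening develops within minutes and then starts to reverse, so injecting fluorescein immediately puts the highest blood concentration into the leakiest period. Some resealing before the 30 minute collection is acceptable, because much of the dye that entered should still be there. Too slow an infusion could fail to open the barrier, but the core's established rate and volume make that unlikely.

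Isoflurane, carotid manipulation and the pressure of infusion could each cause some leak. My saline mice get all three, so these shouldn't create a false separation. Working an hour after lights-off could affect baseline permeability or fluorescein efflux, but both groups share that schedule, and randomization should spread any drift across the session. I also expect daily variation to be small beside osmotic opening. Crystals are a hazard peculiar to the mannitol group, and warming and filtering already address them.

Only the mannitol mice will have an osmotic diuresis and the accompanying shift in plasma volume, which could change circulating fluorescein. Normalizing to serum covers much of that, although one terminal sample cannot capture the whole exposure. Any remaining error would affect both hemispheres alike, whereas true opening should favour the right, and I am already reading them separately. Mannitol can also draw water from the brain and inflate uptake per gram, but a weight change of a few percent could hardly mimic the severalfold rise I expect.

On the assay side, perfusion removes intravascular dye, trichloroacetic acid removes protein, and borate restores the alkaline pH that fluorescein needs. I see no reason for those steps to favour either group enough to matter. The extent of opening will vary between mice, but eight per group should be ample for a large effect, and clear separation is all I need.

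I am fairly confident this will give a survivable, convincing positive control, so I will go ahead with the schedule as written.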